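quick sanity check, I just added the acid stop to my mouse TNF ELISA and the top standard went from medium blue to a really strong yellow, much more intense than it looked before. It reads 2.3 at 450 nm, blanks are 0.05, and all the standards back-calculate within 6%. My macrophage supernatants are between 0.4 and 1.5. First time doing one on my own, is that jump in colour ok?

Yes, that jump is completely normal. The acid converts the blue TMB product into a yellow form that absorbs more strongly, so the signal typically rises about two- to threefold when you stop the reaction. It happens to standards and samples alike, so the curve accounts for it.

Your numbers look good too. A top standard of 2.3 is within the range of most plate readers, blanks of 0.05 show that your washing worked, and back-calculation within 6% is a very good fit. Your supernatants, at 0.4 to 1.5, sit comfortably on the curve.

You can go ahead and calculate your concentrations:

- Use the same curve fit, usually a four-parameter logistic, with the same blank subtraction for standards and samples.
- Multiply by any dilution factor.
- Check that replicate wells agree, ideally with a CV below 10 to 15%.

Note down how long you developed this plate, and stop the next one at that same medium blue, since a deep blue can go off scale once the acid is in.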